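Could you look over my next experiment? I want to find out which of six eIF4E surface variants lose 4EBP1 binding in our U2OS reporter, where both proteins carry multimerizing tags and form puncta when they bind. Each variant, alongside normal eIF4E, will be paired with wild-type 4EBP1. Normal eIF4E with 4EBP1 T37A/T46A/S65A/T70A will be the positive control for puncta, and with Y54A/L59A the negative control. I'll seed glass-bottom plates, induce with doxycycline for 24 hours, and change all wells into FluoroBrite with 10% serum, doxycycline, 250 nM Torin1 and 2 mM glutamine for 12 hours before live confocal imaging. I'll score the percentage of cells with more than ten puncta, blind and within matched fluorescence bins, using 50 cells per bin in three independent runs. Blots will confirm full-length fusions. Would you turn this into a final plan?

A variant can only show a loss of binding if normal eIF4E forms puncta with wild-type 4EBP1 in the first place. In 10% serum, mTORC1 would tend to keep 4EBP1 phosphorylated and off eIF4E, leaving every test pair diffuse while your phosphosite mutant control looked perfect. Your medium already deals with this, because 250 nM Torin1 should suppress that phosphorylation, including at T37 and T46. The normal eIF4E and wild-type 4EBP1 pair will confirm it in every run.

Twelve hours of Torin1 will also reduce translation, which could leave too little protein to form puncta. I think that is unlikely after 24 hours of induction with doxycycline maintained, and the same reference pair would reveal it. A poorly expressed or truncated variant could pass for a nonbinder, but your fluorescence bins and blots cover those risks. Clustering driven by the tags alone would appear in the Y54A/L59A control. Multimerization may hide a modest drop in affinity, which limits what retained puncta mean but should still let you identify substantial losses.

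Run it as designed. Seed the six variants and normal eIF4E, each with wild-type 4EBP1, alongside both control pairs. Induce for 24 hours, change all wells into your Torin1 imaging medium for 12 hours, and image live in that medium with fixed settings. Score the percentage of cells with more than ten puncta blind, using 50 cells per matched bin, and confirm full-length fusions by blot. Compare each variant with normal eIF4E plus wild-type 4EBP1 within bins, treating the three runs as your replicates. Variants that consistently fall toward the negative control have lost binding in this reporter.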